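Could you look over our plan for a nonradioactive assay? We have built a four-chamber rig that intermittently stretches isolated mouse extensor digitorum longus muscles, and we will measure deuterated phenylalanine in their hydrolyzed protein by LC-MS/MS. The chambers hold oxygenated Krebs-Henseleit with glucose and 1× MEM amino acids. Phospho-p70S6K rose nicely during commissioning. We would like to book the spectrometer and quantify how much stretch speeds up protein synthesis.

Labeled protein accumulates as ribosomes translate, which depends on the bath as well as on mTOR signaling. Your buffer can permit stretch-induced phosphorylation with no detectable gain in synthesis, and changing detectors does not remove that limitation. The commissioning blots therefore cannot qualify it.

Switch all four chambers to high-glucose DMEM, counting its 0.4 mM unlabeled phenylalanine when calculating tracer enrichment. Because evidence for the switch is narrow, book a short session first and verify that stretched muscles incorporate more label than resting ones. Redo your blots in DMEM as well.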